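A chickpea root given the hormone cytokinin can grow swellings that turn pink inside without housing any symbiotic bacteria. I read today that nobody knows what the pigment is. Since pink normally signals an infected nodule, scoring by colour overcounts infection in treated plants. What I take from this is that a trusted sign can have a second owner, whose numbers differ between groups.

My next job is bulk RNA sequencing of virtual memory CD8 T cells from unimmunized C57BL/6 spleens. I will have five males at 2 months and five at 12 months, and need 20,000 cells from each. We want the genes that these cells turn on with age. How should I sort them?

The customary CD44hi CD122hi CD49dlo profile would be my pink colour, and age my hormone. Its second owner is the Ly49+ regulatory CD8 cell, which peaks in middle age and turns up NK receptor genes such as *Klrk1* as it ages. I could credit those transcripts to the wrong cell.

Nodules can be sectioned after counting, but a lysate can't be unmixed, so I must separate first. Since findings differ between labs, I'll check the Ly49+ share at both ages using clone 14B11. I'll then sort the gate into Ly49− virtual memory and Ly49+ fractions for separate libraries, and stain a fixed aliquot for Helios, which should be enriched in the Ly49+ cells.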